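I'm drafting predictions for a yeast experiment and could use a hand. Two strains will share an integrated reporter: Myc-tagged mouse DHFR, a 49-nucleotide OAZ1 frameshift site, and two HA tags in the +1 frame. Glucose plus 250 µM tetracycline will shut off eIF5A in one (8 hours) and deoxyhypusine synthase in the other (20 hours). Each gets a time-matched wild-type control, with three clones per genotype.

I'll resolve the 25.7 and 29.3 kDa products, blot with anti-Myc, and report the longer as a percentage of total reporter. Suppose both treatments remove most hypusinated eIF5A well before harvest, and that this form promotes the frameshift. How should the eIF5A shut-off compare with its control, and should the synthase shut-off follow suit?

A two-product reporter works best in growing cells where both proteins are detected equally, have similar lifetimes and reflect recent translation. Detection is well matched here, since each product carries the same Myc tag and the two differ by only 3.6 kDa. The less obvious question is whether the other assumptions survive the loss of an essential translation factor.

One concern is that impaired translation could selectively reduce the longer product without altering frameshifting. Both products, however, share the message, initiation site and entire DHFR sequence, so a general slowdown largely cancels in the percentage. The longer one requires only about 30 more residues. To mimic a drop from, say, 20% to 10%, more than half of the shifted ribosomes would have to be lost in that stretch, since a mere pause would still yield protein. HA tags contain prolines, but not the consecutive runs that depend most strongly on eIF5A. Both products also need termination. A selective loss that large is unlikely.

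The other concern is that DHFR is fairly stable, so reporter made before depletion persists as growth slows. This pulls the measured percentage towards the control value. Hiding the effect would require old protein to dominate at harvest, whereas several doublings during run-down and continued synthesis afterwards should replace much of it. It should therefore soften the difference without reversing it.

The eIF5A shut-off should show a lower percentage of the 29.3 kDa product than its 8-hour control, and the synthase shut-off should likewise fall below its 20-hour control. Without the synthase, eIF5A is still made but remains unmodified, while the existing hypusinated pool is diluted away, which accounts for the longer treatment. Neither percentage need reach zero, and the two decreases need not be equal, because depletion kinetics and residual activity differ.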